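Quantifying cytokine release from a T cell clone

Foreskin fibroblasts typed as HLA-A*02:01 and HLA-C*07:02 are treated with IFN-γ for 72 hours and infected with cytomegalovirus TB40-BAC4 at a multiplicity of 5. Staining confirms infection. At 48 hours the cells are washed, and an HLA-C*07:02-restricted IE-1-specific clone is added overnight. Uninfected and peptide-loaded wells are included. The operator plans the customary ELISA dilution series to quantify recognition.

The customary plan is appropriate. Background readings are a particular concern when HLA-A*02:01-restricted pp65-specific cells first meet TB40-BAC4-infected fibroblasts at 48 hours. There, US11 appears sufficient without US2, US3 or US6, even after IFN-γ treatment, and experience with pp65-rich AD169 can mislead. That loss varies with the laboratory and the design, so pp65 work calls for a pilot of timing, dose and effectors.

The present clone, however, sees IE-1 on HLA-C*07:02, which largely resists US11. The HLA-A*02:01 on these fibroblasts plays no part in its recognition, and a clear response is a reasonable expectation.

Prepare serial dilutions of the infected and peptide-loaded supernatants, beginning with a neat well to confirm the signal in your own system. Select readings that fall within the standard curve and multiply by the dilution factor. Then report (infected − uninfected) / (peptide-loaded − uninfected). Release clearly above the uninfected wells can be read in the ordinary way, as recognition of infected cells.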